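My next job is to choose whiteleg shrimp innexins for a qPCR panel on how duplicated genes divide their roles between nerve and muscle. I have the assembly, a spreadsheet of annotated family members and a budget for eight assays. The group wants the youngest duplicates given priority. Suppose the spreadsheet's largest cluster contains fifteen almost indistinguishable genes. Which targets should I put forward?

The panel assumes that these are genes the shrimp duplicated, so I need to settle that before thinking about primers. This genome contains near-identical copies of a nimavirus, around 280 kb long, that carries innexin-like genes. They appear to account for part of the annotated family. By favouring the most similar sequences, I could be selecting exactly those copies.

My instinct is to keep the best gene models, but the viral ones also have open reading frames, conserved domains and predicted introns. Coverage won't rescue me either, as each separately assembled insertion can have ordinary depth. I need to see how much DNA repeats along with the gene, and what is in it.

I'll pull the full contigs for all fifteen and align them against one another. Then I'll mark where the shared sequence stops and run protein and profile searches over everything inside. I mustn't stop at the next gene along, which could look just as shrimp-like. If a copy sits among several large DNA virus genes, such as DNA polymerase, capsid and envelope genes, I'll record it as virus-borne. If it sits in its own ordinary host neighbourhood, it stays a candidate. A contig too short to judge gets marked as open.

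Should the block prove viral, I'll first try assembling a consensus from its genomic BLASTN matches, extending until I reach both ends. Adding up matched bases above 95% identity, appropriate for these recent insertions, and dividing by the consensus length gives copies' worth in the assembly. I'll compare that with the gene tally. They needn't match, because some viral segments may be represented more than others, so I'll still go by each gene's position.

Real shrimp duplicates may well remain after this sorting. I'll send the group the viral and open entries as separate lists, and spend the assay budget on the closest paralogs that lie in host sequence.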